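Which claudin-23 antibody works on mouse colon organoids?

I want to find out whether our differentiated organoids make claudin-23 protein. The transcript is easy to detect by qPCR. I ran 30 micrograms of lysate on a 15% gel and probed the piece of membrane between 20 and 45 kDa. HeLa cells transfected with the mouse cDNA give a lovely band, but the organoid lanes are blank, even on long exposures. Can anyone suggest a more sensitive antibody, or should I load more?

Before buying anything, look at the rest of the lane. Claudins associate with each other, and some of those assemblies hold together in SDS. Human claudin-23 can run at about 32 kDa in transfected HeLa cells yet near 130 kDa when native to T84 colonic cells. Your control shows that the antibody recognizes the mouse protein, but it cannot tell you where the organoid form migrates.

That high position rests on one human line and one antibody, and plenty of native claudins run as monomers, so treat the position in mouse as unknown. Here is how to find it.

1. Use a gradient gel and a transfer that cover about 15 to 250 kDa. Probe and image the membrane whole.
2. Run organoids carrying a non-silencing control beside organoids with two independent Cldn23 knockdowns, confirming depletion by qPCR. A knockout and its matched wild type also work. This comparison is what identifies your protein.
3. Harvest them all at the same density and day of differentiation, since claudin-23 rises as intestinal cells mature.
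4. Keep the HeLa lane, and add claudin-null cells expressing other single claudins to test cross-reactivity.
5. Accept whichever bands fade with depletion, at any size, and check that junctional staining fades too. A band unchanged by an effective knockdown is probably nonspecific.
6. Quantify the accepted bands and report their apparent masses with your lysis buffer, reducing agent and heating conditions.

If a high band passes, divide its mass by the monomer mass for a rough subunit count. Call it a knockdown-sensitive band consistent with an SDS-stable oligomer, because it might include other claudins and membrane proteins often migrate oddly. For now, your blank strip says only that you detected nothing between 20 and 45 kDa.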